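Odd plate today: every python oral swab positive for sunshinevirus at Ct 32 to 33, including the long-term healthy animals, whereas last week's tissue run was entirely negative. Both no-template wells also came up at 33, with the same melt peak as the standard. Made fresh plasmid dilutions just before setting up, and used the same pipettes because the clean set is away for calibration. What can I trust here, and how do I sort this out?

This is almost certainly plasmid contamination, carried into the master mix or water by the shared pipettes. Matching Cts in samples and blanks suggest that every well received the same dose, and the matching melt argues against primer dimer. None of today's positives is reportable. You can't call the swabs negative either, because the background could hide a weak infection. Last week's run stands if its controls behaved.

Discard the opened water, mix and working primers. Clean the bench and racks with fresh 10% household bleach for ten minutes, then rinse. Dismantle and decontaminate the pipettes as the manufacturer allows, but borrow a plasmid-free set for the repeat and use filter tips.

First run about eight no-template wells with fresh reagents and no standard. If any amplify, replace the primer stocks and move benches. Once they are clean, retest the RNA with extraction blanks, with and without reverse transcriptase. Sunshinevirus is an RNA virus, so signal without reverse transcription means contaminating DNA has reached the extracts. In that case, re-extract from retained swab medium or swab again. Confirm anything that depends on reverse transcription with a target outside the plasmid insert.

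In future, dilute plasmid in another room and add standards last, after the sample wells are capped.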